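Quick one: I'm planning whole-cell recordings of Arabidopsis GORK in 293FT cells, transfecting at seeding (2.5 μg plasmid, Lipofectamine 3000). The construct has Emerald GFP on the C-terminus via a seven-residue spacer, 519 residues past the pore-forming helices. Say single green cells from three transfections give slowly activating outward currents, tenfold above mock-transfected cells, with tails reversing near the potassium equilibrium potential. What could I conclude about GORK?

If I imagine this conclusion proving wrong despite clean mocks, what would they have missed? My first thought is the tag, since GFP could hinder assembly or gating. But it sits on a spacer, 519 residues beyond the pore helices, so obstruction is unlikely, and a dead channel wouldn't explain the large currents. Subtler effects remain possible because the cytoplasmic C-terminus helps regulate GORK, and sequence distance isn't spatial distance. That could shift activation voltage or kinetics, but wouldn't overturn the finding that it conducts.

Could the current belong to the host instead? These cells have native outward potassium currents, which would also reverse near the potassium equilibrium potential, and mocks wouldn't reveal an increase caused by overexpressing a membrane protein. However, those currents would have to rise tenfold across three transfections and also acquire GORK's slow activation, when they usually activate quickly. I find that much less likely than the introduced channel doing what it normally does.

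I would conclude that GORK with C-terminal Emerald GFP forms functional channels in 293FT cells. At least some of the protein reaches the plasma membrane and carries a slowly activating, outwardly rectifying current, with the tails supporting potassium selectivity. No additional plant protein needs to be supplied for that basic activity. I'd go ahead as planned, and would only need an untagged comparison to claim that the tag leaves voltage dependence and kinetics quantitatively unchanged.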